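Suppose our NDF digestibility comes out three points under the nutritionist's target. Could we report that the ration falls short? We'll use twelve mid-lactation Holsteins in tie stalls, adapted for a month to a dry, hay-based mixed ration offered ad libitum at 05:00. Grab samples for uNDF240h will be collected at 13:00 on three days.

Best answer: People will ask whether the cows have adjusted to the diet, but a month is plenty.

Using one collection time also invites questions, since a fluctuating quantity gives a persistent error if you always catch it away from its average. With this feeding system, fecal marker and calculated digestibility tend to sag 0–4 hours after delivery and top out near 12, probably reflecting uneven digesta flow. Early sampling could thus manufacture a shortfall.

Your 13:00 collection, though, is eight hours after feeding. That is when a single sample resembles a full-day composite in cows housed and fed like yours. Run the three days as planned, and report the shortfall if it exceeds your ordinary statistical uncertainty.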